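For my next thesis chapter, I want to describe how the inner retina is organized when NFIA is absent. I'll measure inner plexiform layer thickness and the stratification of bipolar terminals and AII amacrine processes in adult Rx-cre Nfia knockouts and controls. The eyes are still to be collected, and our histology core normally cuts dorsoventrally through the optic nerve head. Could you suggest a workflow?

Settle which tissue actually lacks NFIA before booking the core. These knockouts lose it completely across large portions of nasal retina, which the standard cut bypasses. Elsewhere, depletion is extensive but partial, and the remaining AII cells still contain NFIA. You could end up describing their arbors as those of mutant cells.

1. Label the nasal pole of each eye as you collect it.
2. Since the bias is known from just one colony, co-stain some oriented wholemounts for NFIA and an AII marker.
3. Calculate knockout-to-control ratios of double-positive cell density for nasal, dorsal and ventral retina.
4. If the nasal ratio is lowest, try nasotemporal sections first, analyzing nasal counts and layer measurements separately. Choose fields by NFIA loss, regardless of how the layers look, and match controls for side and eccentricity. With uniform deletion, the standard cut is fine.

Nasal sampling may not sharpen indirect effects: type 2 cone bipolar cells, which don't express Nfia, show similarly variable loss in fully and partly deleted areas. Include NFIA in your stratification stains, and give each measurement's location and protein status in the chapter.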